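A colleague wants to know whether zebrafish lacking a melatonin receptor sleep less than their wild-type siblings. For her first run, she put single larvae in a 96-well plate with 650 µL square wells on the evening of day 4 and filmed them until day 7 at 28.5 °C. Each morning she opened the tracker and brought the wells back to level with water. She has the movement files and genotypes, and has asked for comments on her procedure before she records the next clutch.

Seal the next plate with optical adhesive film and leave it closed for the whole run. Open wells seem safer for oxygen, but larvae of this age tolerate sealing with no evident harm.

Morning refills restore the volume without keeping the medium steady. When a fraction f evaporates, salt concentration is multiplied by 1/(1 − f), so a well that loses a fifth of its water becomes 25% saltier. The refill reverses that abruptly and disturbs the animals whose sleep she is measuring. Sealed larvae reportedly behave more robustly for longer, although the gain is unquantified and steady salinity is an untested explanation.

She should proceed as follows.

1. Use a pilot plate to estimate how many wells will trap air, and allow that many extra larvae.
2. On the evening of day 4, load one larva per well and add embryo medium to about the rim.
3. Dry the rims, lay clear qPCR film from one edge to the other, and press around every well.
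4. Note the wells with bubbles and exclude them, because bubbles can interfere with tracking.
5. Put the plate in the tracker, ideally in recirculating water at 28.5 °C. Set movement thresholds through the film, checking against video in light and darkness.
6. Monitor temperature and tracking with the box shut. Do not feed, refill, or change medium.
7. At the end, inspect the larvae and drop any further wells with bubbles or leaks before comparing genotypes.

She should then score sleep as at least one minute of unbroken inactivity and plot sleep and activity for each day and night. Wild types should stay rhythmic and highly active through the last day. If they fade, she should check health, temperature, and the seal, then compare siblings in sealed and refilled plates.

Older fish, longer runs, smaller wells, or other films need piloting. If she later adds melatonin during a recording, all groups should stay open and be refilled daily.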